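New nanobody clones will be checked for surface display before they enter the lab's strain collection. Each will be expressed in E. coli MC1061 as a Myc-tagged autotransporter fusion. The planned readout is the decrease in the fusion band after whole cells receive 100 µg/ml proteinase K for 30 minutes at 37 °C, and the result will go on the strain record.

1. Divide each induced culture into mock and protease portions, then stop both with PMSF. This gives a matched baseline.
2. Blot SurA as well as the fusion and OmpA. In this system, nearly half of periplasmic SurA can vanish with OmpA almost unchanged.
3. Compare the percentages lost, because a fusion can match SurA's decline yet show no surface staining.
4. Stain unpermeabilized cells for Myc to obtain independent evidence.
5. Enter "displayed" only when fusion loss clearly exceeds SurA loss and staining is positive. Otherwise, enter "display not demonstrated".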